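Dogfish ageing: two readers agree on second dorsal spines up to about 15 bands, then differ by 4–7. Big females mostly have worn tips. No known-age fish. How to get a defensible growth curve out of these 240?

I'd correct for wear, then fit a growth model that includes ageing error. Use Ketchen's method: relate band count to spine base diameter in unworn spines, then estimate missing bands from the diameter at the wear point. Keep the big females, since dropping them biases asymptotic length.

First, have both readers agree band criteria and reread blind. An age-bias plot will show whether the disagreement is systematic, which calls for a third reader.

Fit sexes separately, using von Bertalanffy curves anchored at birth length, and report sensitivity to reader and wear correction. Call the ages unvalidated, especially beyond 15, where the correction may also be extrapolating. Bomb radiocarbon on archived spines or tag-recapture growth would provide an independent check.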